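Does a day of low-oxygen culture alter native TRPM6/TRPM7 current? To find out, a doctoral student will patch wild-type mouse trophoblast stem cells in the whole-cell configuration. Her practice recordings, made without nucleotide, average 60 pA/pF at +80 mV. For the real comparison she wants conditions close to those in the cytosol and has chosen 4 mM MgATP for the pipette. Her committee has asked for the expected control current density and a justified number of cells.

**1. What control current density should she expect?**

She should expect about 24 pA/pF. It is tempting to keep 60 pA/pF, since overexpressed TRPM6/TRPM7 heteromers have been reported to be unaffected by MgATP. Native channels behave differently, for reasons still unsettled. In these cells TRPM6 merely doubles the IC50, from roughly 1.5 to 3.2 mM.

The plateau is predicted by I = I0 / (1 + ([MgATP]/IC50)^h), where I0 is the nucleotide-free value. With h = 1.8, and assuming full block at saturation, this gives 60 / (1 + (4/3.2)^1.8) ≈ 24. About 40% survives at 4 mM, and only about 30% would survive at 5 mM.

**2. Should she change the recipe?**

That depends on her purpose. Her 4 mM lies within the cytosolic range of roughly 2–7 mM, so she can keep it and accept a smaller signal. If she only needed to fuel kinases, she would begin at 1–2 mM and verify signalling with a positive control. To examine relief from inhibition, she would work near 3.2 mM.

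She should also match free Mg2+ between solutions, because it is a separate inhibitor with an IC50 of about 0.6–0.7 mM. MgATP will still inhibit after this matching.

**3. How does she reach a defensible cell number?**

She first interleaves recordings at zero and 4 mM, measuring outward current at +80 mV once it has fully developed, at around 400 seconds. External divalent cations make the inward current too small to be useful. Her predicted ratio of 0.4 comes from a fitted curve and may shift with free Mg2+, so a clear mismatch calls for her own titration and fit.

She identifies the current by outward rectification and suppression by high internal Mg2+. Sensitivity to MgATP does not imply that TRPM6 is missing.

She then calculates power from the mean and variance at 4 mM. Leak and noise make up more of that smaller signal, so her practice recordings could suggest too few cells.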